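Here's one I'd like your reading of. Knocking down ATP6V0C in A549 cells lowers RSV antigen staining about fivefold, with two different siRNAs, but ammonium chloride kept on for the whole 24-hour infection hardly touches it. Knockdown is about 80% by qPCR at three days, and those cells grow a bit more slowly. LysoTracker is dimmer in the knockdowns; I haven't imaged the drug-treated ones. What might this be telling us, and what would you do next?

My best guess is that RSV needs something that days of V-ATPase depletion disrupt, such as membrane trafficking, mTORC1 signalling or general cell fitness, more than it needs low pH. RSV fusion is largely pH independent, so the ammonium chloride result is unsurprising, and two siRNAs make an off-target effect unlikely. However, you haven't yet shown that the drug worked, and its effect can fade as the medium acidifies.

I'd first image LysoTracker at 1, 12 and 24 hours of treatment, keeping ammonium chloride in every solution because it reverses within minutes. Include influenza A or a VSV-G pseudotype as an acid-dependent control. If that escapes inhibition, repeat with fresh 20 mM drug in HEPES-buffered medium at pH 7.4.

On the same plate, try 10 to 50 nM bafilomycin, added an hour before or four hours after infection. Also start each drug at several times across the rise in viral RNA, since continuous exposure can miss a later sensitive step, though whether it does for RSV is uncertain. Inhibition by bafilomycin alone, with both drugs neutralising properly, would suggest a role for the pump beyond acidification. If neither inhibits at any start time, suspect prolonged depletion. Score percent infected and intensity per cell at matched density, with viability, since sparser cultures can lower total staining.

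Then knock down a V1 subunit such as ATP6V1A. A similar drop implicates the whole pump, while equally dim LysoTracker with normal infection points towards V0 or subunit c. Confirm whichever you find with an siRNA-resistant rescue.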